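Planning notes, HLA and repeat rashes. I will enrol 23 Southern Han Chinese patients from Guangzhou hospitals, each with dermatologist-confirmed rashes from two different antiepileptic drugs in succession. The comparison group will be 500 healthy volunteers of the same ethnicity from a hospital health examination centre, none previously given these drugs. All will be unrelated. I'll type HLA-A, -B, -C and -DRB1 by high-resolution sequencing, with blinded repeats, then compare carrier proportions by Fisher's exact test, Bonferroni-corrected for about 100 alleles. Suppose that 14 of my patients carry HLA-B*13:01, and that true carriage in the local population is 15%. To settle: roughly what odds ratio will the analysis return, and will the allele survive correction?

Fourteen carriers among 23 patients is 61% carriage, or odds of 14 to 9. At 15% carriage, the controls should contain about 75 carriers and 425 non-carriers. The odds ratio is then (14 × 425)/(9 × 75), or 8.8. Fisher's exact P is roughly one or two in a million, against a Bonferroni threshold of 0.0005.

One concern is that 500 volunteers could misrepresent background carriage by chance. The standard error is about 1.6 percentage points, so observed carriage will usually fall between 12% and 18%. That moves the odds ratio between about 11 and 7, and even at 18% the P value remains of the order of 0.00001. Control carriage would have to approach 25% to threaten significance, which is about six standard errors too high. Most of the uncertainty comes from the small patient group.

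A second concern is that the unexposed controls include people who would develop rashes if treated. Reacting to two successive drugs is uncommon, however, so these people would be few and would only slightly weaken the association compared with using drug-tolerant controls.

The analysis should return an odds ratio of about 9, with a rough 95% confidence interval of 3.7 to 21. HLA-B*13:01 should survive correction comfortably, with a corrected P of roughly 0.0001 to 0.0002.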